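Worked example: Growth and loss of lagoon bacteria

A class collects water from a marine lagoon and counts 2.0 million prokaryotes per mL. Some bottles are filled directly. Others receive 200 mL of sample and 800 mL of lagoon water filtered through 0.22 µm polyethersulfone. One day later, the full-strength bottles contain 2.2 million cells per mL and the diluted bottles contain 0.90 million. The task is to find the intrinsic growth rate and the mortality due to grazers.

A diluted bottle's final population descends from everything poured into it, including cells small or slender enough to traverse the filter. In coastal water these amount to about a tenth of the prokaryotes, depending on membrane material. For polyethersulfone, a working value is f = 0.12, within 0.09-0.15.

With sample abundance N and unfiltered proportion D, the initial population is

N₀ = N × [D + (1 − D) × f].

Here N₀ is 0.59 million per mL, and net growth is ln(0.90/0.59), about 0.42 per day. At full strength it is ln(2.2/2.0), about 0.10. Grazers are still diluted fivefold, so mortality is (0.42 − 0.10)/0.8 = 0.40 per day, and intrinsic growth is 0.10 + 0.40 = 0.50. Simply taking a fifth of N would roughly double both answers.

The working value is approximate and is not established for other habitats. Good practice is to obtain f by dividing a filtrate count by N, and to measure N₀ directly. Filtrate should also be incubated alone, since it is enriched in particular lineages whose growth need not match that of the whole community.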